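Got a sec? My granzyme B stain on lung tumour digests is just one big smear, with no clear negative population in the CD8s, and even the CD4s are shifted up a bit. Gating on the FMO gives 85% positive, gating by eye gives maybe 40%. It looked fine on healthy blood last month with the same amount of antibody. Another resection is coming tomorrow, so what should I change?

My best bet is nonspecific intracellular staining, given that the CD4s have moved too. Digests are much stickier than blood, and an FMO can't show antibody sticking, so 85% is probably too high. The 40% isn't reliable either, because tumour CD8s often express a real continuum of granzyme B.

For tomorrow, I'd change these, in order:

1. Clean up the input. Dead cells and debris soak up antibody, so include DNase I (about 50 to 100 µg/mL) in the digest, wash well and use a fixable viability dye. Gate live CD45+ CD3+ singlets, excluding CD14+ cells if you can.
2. Block and wash more. Use human Fc block before surface staining, then 2 to 5% serum from the antibody's host species in perm buffer for 15 minutes before the granzyme B. Finish with three five-minute washes in perm buffer.
3. Titrate on the digest. Try your usual amount, a half, a quarter and an eighth, with about a million cells each, and pick the best separation.
4. Gate on a biological negative. Add CCR7 and CD45RA to find naive T cells in the same tube, which should lack granzyme B. They can be scarce in tumours, so B cells are a useful backup. Total CD4s are less safe, as some are truly positive.
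5. Run healthy PBMCs both alone and spiked into an aliquot of digest before staining, prelabelled with CellTrace or a different CD45 colour.

That last comparison is your quickest diagnostic. If naive donor cells shift only in the mixture, the digest is causing background, possibly through released granzyme B. If PBMCs alone smear too, check compensation and try fresh fix/perm and antibody. If both stay crisp and the tumour's own negatives are low, the smear is probably real.

In that case, report median intensity relative to the internal negative, with any percentage tied to its 99th percentile. Save a piece in formalin too, so you can fall back on CD8/granzyme B staining of sections.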